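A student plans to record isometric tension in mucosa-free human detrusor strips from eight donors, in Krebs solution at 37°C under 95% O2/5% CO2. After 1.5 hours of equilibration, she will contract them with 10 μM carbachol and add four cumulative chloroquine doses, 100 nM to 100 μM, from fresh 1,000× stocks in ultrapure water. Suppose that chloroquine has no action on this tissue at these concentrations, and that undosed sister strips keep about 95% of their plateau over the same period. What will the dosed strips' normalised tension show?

Let's start with what this method needs from the tissue. Cumulative relaxation curves are classically run on vascular rings and airway muscle, which hold a steady contraction, so any fall can be assigned to the drug. Detrusor is more phasic, and its carbachol response can fade. Because dose rises with time, that fade could draw a convincing concentration-response curve for an inert compound. But here we have the number we need: sister strips keep about 95% of their plateau. These strips hold their tone well enough, and fade accounts for only about five percentage points.

Next we ask what the dosed strips receive that their sisters don't. Each addition from a 1,000× stock is 0.1% of the bath volume, so four add about 0.4% water. That lowers osmolality by roughly 1 mOsm/kg and takes carbachol from 10 to 9.96 μM, far too little to move tension noticeably. We might also wonder about acidity, since chloroquine usually comes as the diphosphate. However, 100 μM of the salt is set against roughly 25 mM bicarbonate under continuous gassing, so the pH will barely change.

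We should therefore see the dosed strips track their sisters, drifting from 100% to about 95% of the initial plateau by the last dose, with no steps tied to the additions. Expressed relative to the time-matched sister strips, tension will stay at about 100% at every concentration. The apparent 5% relaxation is ordinary fade, and there is no chloroquine EC50 to fit.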